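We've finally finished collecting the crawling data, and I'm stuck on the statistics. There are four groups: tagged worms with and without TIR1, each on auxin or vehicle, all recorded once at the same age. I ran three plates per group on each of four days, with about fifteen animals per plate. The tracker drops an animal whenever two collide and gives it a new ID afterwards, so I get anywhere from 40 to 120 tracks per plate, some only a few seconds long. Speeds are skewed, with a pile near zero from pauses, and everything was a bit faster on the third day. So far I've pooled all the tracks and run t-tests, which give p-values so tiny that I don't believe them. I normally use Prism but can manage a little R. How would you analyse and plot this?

Use the plate as your replicate, giving 12 per group. You're right to distrust those p-values, because tracks are repeated fragments of the same animals.

1. Drop very short tracks, say under five seconds, and check that cutoffs of two or ten seconds give the same answer.
2. Calculate each plate's mean speed, weighting tracks by duration so that fragmentation matters less. Keep the pauses. Plate means are usually much less skewed than tracks.
3. Fit the 48 values in R with `fit <- lm(log(speed) ~ tir1 * auxin + factor(day), data = plates)`. The day term absorbs the faster third day, so keep those data. Check the residual plot.
4. Report the interaction, which tests whether auxin has a greater effect with TIR1. Exponentiating it and its confidence limits gives the fold effect beyond auxin alone. Also compare the two vehicle groups for basal degradation.
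5. Plot plates as dots coloured by day, with the four day means overlaid for each group.

To stay in Prism, average each group's plates within each day and run a two-way repeated-measures ANOVA on the logs, matching both factors by day. This is also the better choice if the effect varies noticeably between days.

As secondary measures, fraction of time paused and speed while moving will show whether worms stop more or crawl more slowly.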